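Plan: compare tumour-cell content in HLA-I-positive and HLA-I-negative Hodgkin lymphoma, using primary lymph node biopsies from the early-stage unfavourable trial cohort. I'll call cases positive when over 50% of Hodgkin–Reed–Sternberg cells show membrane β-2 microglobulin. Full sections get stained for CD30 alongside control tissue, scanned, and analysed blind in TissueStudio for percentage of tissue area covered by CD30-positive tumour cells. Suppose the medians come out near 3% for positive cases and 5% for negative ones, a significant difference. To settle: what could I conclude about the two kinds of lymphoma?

Let's put sizes on what we are measuring. A tumour cell roughly 30 µm across covers about 700 µm², so 3% and 5% correspond to roughly 40 and 70 cells per mm². A full section holds thousands of them, so we aren't short of cells, and coverage is far too low for the area measure to saturate.

We might worry that positive biopsies contain more uninvolved node, diluting their signal. To turn 5% into 3%, the typical positive section would need about 40% uninvolved tissue against none in the negatives, or about 50% against 20%. Partial involvement happens, but diagnostic nodes are usually largely effaced, and a few exceptions barely move a median. Against that, HLA-I loss tends to accompany nodular sclerosis, whose collagen bands would dilute the negative group and shrink our difference. Uninvolved tissue is therefore unlikely to explain the gap, and a glance at the existing scans would reveal an imbalance that large.

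We should also ask whether the cells are more numerous or simply bigger. A 1.7-fold area difference from size alone needs diameters about 30% larger throughout the negative group. Size could contribute, but our endpoint is area occupied, which remains valid either way.

So we can conclude that, in this early-stage unfavourable cohort, HLA-I-negative lymphomas have higher tumour-cell content by area, by about two percentage points or 1.7-fold, with both kinds still consisting overwhelmingly of non-malignant tissue. That fits the idea that cells retaining HLA-I are restrained by CD8 T cells, but it is an association and doesn't demonstrate killing or faster growth. Since HLA-I status travels with EBV status and histological subtype, we would compare within those groups before calling it an independent determinant.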